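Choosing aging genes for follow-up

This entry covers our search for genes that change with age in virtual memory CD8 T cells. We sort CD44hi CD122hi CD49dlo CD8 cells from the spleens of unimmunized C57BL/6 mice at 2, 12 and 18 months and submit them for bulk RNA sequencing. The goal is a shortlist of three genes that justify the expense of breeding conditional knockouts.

1. Sort Ly49− and Ly49+ fractions separately using clone 14B11, because this gate includes many Ly49+ regulatory cells. Unlike virtual memory cells, they peak in midlife and seem not to need T-bet, so their contribution shifts with age and genotype.
2. Shortlist genes from the Ly49− libraries. Aging regulatory cells upregulate NK receptor genes such as *Klrk1*, so pooled libraries could send you breeding the wrong knockout.
3. Check each mouse's Ly49+ share and confirm its Helios enrichment in a fixed aliquot, because other labs report mixed results.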